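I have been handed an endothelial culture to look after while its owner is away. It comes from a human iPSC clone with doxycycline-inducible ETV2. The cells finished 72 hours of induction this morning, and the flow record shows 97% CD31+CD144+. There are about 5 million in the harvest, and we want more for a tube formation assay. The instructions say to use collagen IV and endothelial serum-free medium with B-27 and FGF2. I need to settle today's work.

I should replate the cells as instructed, with the standard B-27 included.

That supplement did make me pause, because it contains insulin. While ETV2 alone is converting pluripotent cells, insulin lowers purity, which is why that stage uses dense cultures in plain DMEM/F12 and avoids Advanced DMEM/F12, ITS and standard B-27. But these cells have finished induction, and the flow record shows that they converted. My job is to grow them. Keeping them in unsupplemented medium would probably just cost me cells.

Here is what I will do.

1. I will coat fresh plates with collagen IV and have them ready before handling the cells further.
2. I will prepare human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. I see no reason to substitute serum-containing EGM2, which tends to give fewer cells and slightly lower purity.
3. I will count viable cells and replate them with room to divide, noting the number per well.
4. I will culture them for two days, checking attachment tomorrow and looking for an even cobblestone layer without colony-like aggregates.
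5. I will harvest with Accutase, count again and repeat the CD31 and CD144 staining.
6. I will calculate overall yield as viable cells harvested × double-positive fraction ÷ stem cells originally seeded, taking the last number from the owner's notebook and adjusting for any cells set aside.
7. I will set up the tube formation assay with the expanded cells.

I expect purity to stay very high and to finish with a few cells for each starting stem cell. That expectation comes from very few lines, so I will size the assay from my actual count. I will label the new figures as post-expansion and keep them apart from this morning's results. The markers alone will not tell me whether the cells are mature or functional.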